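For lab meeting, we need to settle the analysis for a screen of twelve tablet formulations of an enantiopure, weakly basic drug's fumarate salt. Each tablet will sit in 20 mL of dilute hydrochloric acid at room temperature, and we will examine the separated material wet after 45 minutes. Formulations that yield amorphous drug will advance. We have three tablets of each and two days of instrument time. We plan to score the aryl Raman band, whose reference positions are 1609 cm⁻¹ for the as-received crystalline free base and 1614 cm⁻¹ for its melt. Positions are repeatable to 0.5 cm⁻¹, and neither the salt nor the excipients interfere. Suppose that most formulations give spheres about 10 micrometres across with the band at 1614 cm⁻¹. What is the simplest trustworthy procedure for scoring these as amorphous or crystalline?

Does a band at 1614 cm⁻¹ establish that the drug is amorphous? The shift is 1614 − 1609 = 5 cm⁻¹, well beyond the 0.5 cm⁻¹ repeatability, and interference is excluded. I therefore accept that the material differs from the reference crystal. But an aryl band reports local environment, and another polymorph or a hydrate could share the melt's position.

Could such a crystal form here? Dissolving salt can supersaturate the solution while precipitation drains it, so a formulation that releases drug faster might also crystallize sooner. The acid could yield a hydrochloride too. Enantiopurity rules out a racemic crystal, and wet examination avoids drying artefacts, but neither excludes these other forms.

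Don't the spheres settle it? Amorphous droplets are round, but so are spherulites, whose crystallites grow radially at high supersaturation. Both observations could thus mislead me together, and repeating the spectrum would only repeat the error.

What separates them cheaply? At 10 micrometres, spherulites should show birefringence between crossed polarizers, often as a Maltese cross, whereas droplets or glass should stay dark as the stage rotates. That takes minutes and no extra tablets.

What would I do, then? I would examine each wet sample between crossed polarizers at 45 minutes, then record Raman spectra from the same spheres. Dark spheres at 1614 cm⁻¹ score as amorphous, and those with birefringent interiors score as containing crystals, whatever their band position. Formulations advance if all three tablets score as amorphous.

How sure am I? I think amorphous material is somewhat more likely, but I would be confident only after the paired test. Because very fine crystallites could look dark, my one precaution is to check advancing formulations for Bragg peaks by prompt X-ray diffraction of the wet material.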